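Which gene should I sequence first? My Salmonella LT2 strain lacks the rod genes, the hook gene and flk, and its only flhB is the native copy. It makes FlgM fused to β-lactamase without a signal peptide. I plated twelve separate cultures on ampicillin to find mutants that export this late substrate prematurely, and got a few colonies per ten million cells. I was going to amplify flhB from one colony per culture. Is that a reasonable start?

You have a single flhB copy, so the common recessive flhB mutants can show themselves, and your colony frequency fits them. Things change when a second copy masks that class. Much rarer survivors then take over, including secY (prl) mutants that send the unchanged reporter through Sec, and partly defective FliPQR pores that let FliK trigger switching without a hook. Nothing in your strain enriches for those. Go ahead and sequence flhB from one purified colony per culture, comparing each with the parent.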